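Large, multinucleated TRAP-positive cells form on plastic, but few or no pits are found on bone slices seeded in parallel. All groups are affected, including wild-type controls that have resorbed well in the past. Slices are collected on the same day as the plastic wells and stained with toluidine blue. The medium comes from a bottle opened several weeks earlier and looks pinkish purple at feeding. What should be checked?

Check the medium's pH first. Pinkish purple means it is alkaline, probably from CO2 loss. Osteoclasts can form at pH 7.4 or slightly above but barely resorb until it falls towards 7.0.

- Use fresh medium, verify incubator CO2, and measure pH immediately after equilibration. Once osteoclasts have formed, acidify to pH 6.9 to 7.0 for the final 48 hours, starting with about 10 mM HCl. Compare wild types with and without acid.
- TRAP stain a slice, since differentiation can lag on bone. If osteoclasts are scarce, allow three to five more days or seed more densely.
- Remove cells by sonication or swabbing before toluidine blue staining, as they hide pits. Include an old positive slice.

If pits remain absent, try fresh RANKL and another batch of slices.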